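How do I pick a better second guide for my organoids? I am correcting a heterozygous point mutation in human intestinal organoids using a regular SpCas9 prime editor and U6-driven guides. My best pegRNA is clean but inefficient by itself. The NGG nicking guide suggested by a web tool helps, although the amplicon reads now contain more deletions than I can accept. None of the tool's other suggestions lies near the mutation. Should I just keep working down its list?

Working through NGG sites is the standard route, but all of yours also nick uncorrected DNA. Both strands can then be nicked together, which promotes indels. First look for a PE3b guide, which matches the corrected allele, and include NAG PAMs. SpCas9 recognizes them weakly, yet that can be enough, and they roughly double your options.

1. Write out the mutant and corrected sequences, including any silent changes. On the corrected strand opposite the pegRNA protospacer, find every 20-base target followed by NGG or NAG.

2. Mark those whose protospacer is changed, or whose PAM is created, by the edit. Turn off any minimum-distance filter. A NAG that becomes NGG is only partly selective.

3. Order these first, from both PAM classes. Favor new PAMs and edits within about ten bases of the PAM, preferring NGG at similar selectivity.

4. Use leftover slots for NGG guides nicking about 40–100 bases to either side.

5. If a spacer lacks a leading G but has one second, consider trimming it to 19 bases for U6. This tip is extrapolated from pegRNAs.

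6. Set an indel ceiling, then sequence replicates with untreated and pegRNA-only controls. Calculate correction as (treated − baseline)/(1 − baseline) from correct, indel-free read fractions. Your healthy allele puts the baseline near one half.

7. Among guides under the ceiling that outperform the pegRNA alone, keep the best correction-to-indel ratio. Low indels by themselves could just mean inactivity. If nothing passes, drop the nick.

If editing stays clean but low, try non-nicking guides with 14–15-base spacers about 30–60 bases from the pegRNA on either strand, and measure indels again.

There is little evidence on NAG nickers so far. Yours may be inactive or distinguish a single base poorly, which is why the controls matter. Don't extend this advice to pegRNA PAMs or other Cas9 variants.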